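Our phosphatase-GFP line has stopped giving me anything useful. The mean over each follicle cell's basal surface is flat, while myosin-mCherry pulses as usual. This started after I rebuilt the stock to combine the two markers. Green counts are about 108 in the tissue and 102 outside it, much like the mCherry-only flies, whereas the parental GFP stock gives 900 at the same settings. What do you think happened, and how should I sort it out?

You most likely lost the GFP transgene while rebuilding the stock. Six counts above background, matching mCherry-only flies, is essentially autofluorescence, and the parental reading of 900 shows that the microscope is fine. The flat trace therefore says nothing about the phosphatase.

The wrong chromosome may have been selected, or the insertion lost by recombination in an unbalanced female. This is easy to miss when both transgenes carry mini-white, since eye colour won't reliably show that both are present.

Run a GFP PCR on about ten individual flies, with the parental and mCherry-only stocks as controls. If some are positive, the insertion is still segregating and you can recover it through single-fly crosses. If none are, rebuild from the parent. If GFP is present but those flies are dark, check that it is the right construct and, if it is UAS-driven, that the GAL4 driver came along.

When rebuilding, confirm which chromosome carries each insertion. Use double balancers if they differ, or collect recombinants from females carrying both if they share one. Establish several independent balanced lines and check ovaries for both colours before keeping any.

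Meanwhile, cross the two parental stocks and image daughters carrying both markers. One copy should be bright enough, and you'll have movies in about two weeks.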